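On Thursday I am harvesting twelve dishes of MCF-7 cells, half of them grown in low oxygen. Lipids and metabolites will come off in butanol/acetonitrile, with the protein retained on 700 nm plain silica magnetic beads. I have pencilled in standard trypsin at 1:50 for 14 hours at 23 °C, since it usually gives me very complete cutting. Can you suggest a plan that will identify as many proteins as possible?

Switch to an hour at 60 °C with heat-stable rapid trypsin, dosed at 1:25 enzyme:protein. Shake at 1,000 rpm, using 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide per 100 µg of protein. This should lengthen your protein list by about a quarter. Complete cutting reflects only the peptides you recover, so your 14-hour digest can look cleanest while finding least. Because support is still sparse, try four equal aliquots of spare cells each way beforehand, and let protein and peptide totals decide.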